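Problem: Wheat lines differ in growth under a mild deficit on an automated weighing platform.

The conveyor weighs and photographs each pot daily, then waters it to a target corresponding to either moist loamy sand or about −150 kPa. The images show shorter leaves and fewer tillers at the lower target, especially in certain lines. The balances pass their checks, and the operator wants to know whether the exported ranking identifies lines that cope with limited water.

Add a soil strength calibration before interpreting the ranking. Pack spare pots identically, bring them to a range of weights, and record matric potential and resistance to a 2 mm, 30° cone penetrometer. Use these curves to translate every logged weight into both quantities. Include weights before watering, since large plants dry their pots further.

The platform cannot lower water content without also strengthening this soil. Even lightly packed, it can go from roughly 0.3 MPa when wet to 1 MPa near −200 kPa. At 0.75 MPa, expect fully watered wheat to lose a quarter to a half of its tillers and some leaf length. The software may therefore be ranking responses to root impedance.

If readings approach that level, retest the lines in sand columns with nutrient solution 30 cm below the surface, comparing 17 kg on a 14 cm disc against foam dummies. Similar stressed-to-control leaf length ratios and rankings implicate impedance. Support for this comparison is limited to young wheat, so meanwhile label the export "response to moderate soil drying".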